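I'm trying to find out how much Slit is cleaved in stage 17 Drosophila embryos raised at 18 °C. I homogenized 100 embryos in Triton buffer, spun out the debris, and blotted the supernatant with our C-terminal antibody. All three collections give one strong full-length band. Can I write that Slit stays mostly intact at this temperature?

The usual approach compares fragment with full-length signal, but it assumes you extracted both. Your missing band cannot measure cleavage. Labs disagree, for unknown reasons: the fragment may appear near 80 kDa untreated, or near 40 kDa after collagenase.

Check both sizes yourself, and probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage. If neither C-terminal band appears, extract the debris in hot SDS. Then dissociate fresh embryos, blot the medium, and compare cells with and without collagenase, blotting supernatants and pellets for possible matrix retention. Meanwhile, write "not detected under our extraction conditions."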